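Does a blocker measure only its target's contribution?

Drugs against T-type calcium channels reduce calcium entry into dendrites. They also lower the local voltage spike, which should open fewer channels of other kinds, so the T-type share is probably overstated. In general, subtraction captures everything that a drug disturbs.

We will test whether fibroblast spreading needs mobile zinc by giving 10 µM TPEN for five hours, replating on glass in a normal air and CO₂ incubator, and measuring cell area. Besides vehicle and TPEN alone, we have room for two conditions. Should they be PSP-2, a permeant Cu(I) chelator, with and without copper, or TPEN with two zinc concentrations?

Here too, one drug defines one contribution, so a second helper could swell the estimate.

| Dendrite | Fibroblast |
|---|---|
| T-type blocker | TPEN |
| T-type channels | Zinc |
| Other channels recruited less | Copper also depleted |
| T-type share inflated | Zinc's role inflated, if copper aids spreading |

The channels are linked through voltage, whereas TPEN binds copper directly, so the check must be chemical. Oxygen enables TPEN to strip tightly bound Cu(I) by trapping it as Cu(II). Added zinc blocks this as well, giving rescue for either metal.

Choose the first pair. Use 10 µM PSP-2 for five hours, free and preloaded with equimolar Cu(I), checking viability. If free PSP-2 reproduces TPEN's effect and loaded PSP-2 doesn't, implicate copper and withhold the zinc claim.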